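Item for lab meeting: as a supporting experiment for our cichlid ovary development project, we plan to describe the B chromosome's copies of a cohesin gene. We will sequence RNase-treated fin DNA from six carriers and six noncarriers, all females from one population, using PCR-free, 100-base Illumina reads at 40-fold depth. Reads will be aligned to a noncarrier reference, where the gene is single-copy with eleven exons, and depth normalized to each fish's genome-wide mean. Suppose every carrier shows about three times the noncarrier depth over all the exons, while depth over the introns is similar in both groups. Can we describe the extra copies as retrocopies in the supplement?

Threefold depth against a diploid, single-copy background implies about four extra copies of the exonic sequence per carrier genome. The question is whether introns are absent from those copies or merely absent from the alignment.

Transcripts in the fin extract are an implausible source of the excess, since the samples are treated with RNase and genomic library preparation has no reverse transcription. Stray cDNA from the ovary project could add exonic reads, but is unlikely to contaminate all six carriers equally while sparing all six noncarriers. PCR-free libraries limit GC bias, and any remainder should affect both groups. The B chromosome may raise the genome-wide mean slightly, but that rescales exons and introns together. The extra exonic DNA is therefore very probably real.

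Alignment is less innocent. Reads from the B chromosome count toward this gene only if they resemble the noncarrier reference closely enough. After an ordinary duplication, exons can remain conserved while introns accumulate substitutions, indels and transposon insertions. The 100-base reads from such introns may go unmapped, be clipped or land on repeats elsewhere. Exonic depth would then triple while intronic depth stayed near normal. This requires substantial divergence, but nothing stated establishes the age or origin of the copies. Agreement among carriers does not help, because they probably share the same B lineage.

The two explanations differ at the exon boundaries. Retrocopies yield reads running directly from one exon into the next, whereas diverged duplicates yield reads running into unfamiliar intronic sequence. At about 20-fold depth per copy, four retrocopies should supply dozens of reads across each junction in every carrier.

On depth alone, the label risks misidentifying intron-containing duplicates. The existing reads, including clipped and unmapped ones, should first be aligned to the spliced transcript. Abundant carrier-specific exon junctions would justify "retrocopies"; without them, the supplement should report only B-associated extra copies of the exonic sequence.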